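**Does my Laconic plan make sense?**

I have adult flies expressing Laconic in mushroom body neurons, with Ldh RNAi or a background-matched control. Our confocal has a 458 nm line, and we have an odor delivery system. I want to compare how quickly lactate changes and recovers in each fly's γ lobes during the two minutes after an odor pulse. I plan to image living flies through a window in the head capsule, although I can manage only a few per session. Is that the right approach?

Yes, go ahead with live imaging.

Insisting on living tissue costs unnecessary effort when the question concerns only resting differences between genotypes. Those can remain readable in brains dissected in PBS and fixed in ice-cold 4% paraformaldehyde for 30 to 45 minutes, so samples can be collected together and imaged later. You, however, want the speed of change and recovery within each fly. A fixed brain provides a single snapshot and cannot supply that trace.

Here is how I would run it.

1. Match the flies for age and feeding, and alternate genotypes within the same circadian window each day.
2. Mount each fly, open the head capsule under physiological saline and allow the same settling time. Keep the temperature and saline composition constant.
3. Excite at 458 nm and collect donor and acceptor emission simultaneously. Use low power and a frame interval well below the response time you want to resolve.
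4. Record a stable baseline, deliver the odor and continue through recovery. Include trials with solvent alone to reveal bleaching, drift and responses to airflow.
5. Correct for movement and background, outline the γ lobes separately from the other lobes, and calculate R = YFP/CFP in every frame.
6. Plot (R − R0)/R0, where R0 is the mean before the odor. Laconic loses FRET when it binds lactate, so a downward deflection means that lactate rose.
7. Extract the time to peak and the recovery half-time, and compare genotypes with one value of each per fly. Report R0 too, since different starting levels can affect the sensor's response.
8. Finish by applying lactate to the bath and confirming that R falls. Without that check, a flat trace could simply mean an unresponsive preparation.

Your small daily numbers are normal for this kind of recording, so spread the experiment over several sessions.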